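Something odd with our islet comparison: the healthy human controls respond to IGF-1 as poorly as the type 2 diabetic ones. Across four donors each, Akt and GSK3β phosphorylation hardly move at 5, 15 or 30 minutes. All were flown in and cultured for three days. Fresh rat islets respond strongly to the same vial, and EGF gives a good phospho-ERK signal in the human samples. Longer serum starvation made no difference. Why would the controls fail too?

My best bet is that both groups became resistant after isolation. Shipped, cultured human islets can have chronically active mTOR and S6K1, possibly from handling stress, which suppresses IRS proteins and uncouples the receptor from Akt. This would explain why EGF still activates ERK, which doesn't require IRS, and why fresh rat islets respond.

This varies between labs, so test it on your next healthy preparation. MSDC-0160, an insulin sensitizer that damps mTOR, may restore the response. Compare vehicle, 100 ng/mL IGF-1, MSDC-0160 (try 10, 20 and 50 µM) and both for 90 minutes in serum-containing medium, using about 150 islets per lane. Look for phospho-S6 to fall and the combination to raise Akt Thr308 and Ser473 above IGF-1 alone.

Insulin in the medium could also desensitize them. ITS supplies roughly 5 to 10 µg/mL, enough to engage IGF-1 receptors and downregulate signaling, and serum starvation won't remove it. Ask the supplier for the full formulations, including any added IGF-1, and check your own. If either is present, compare your usual medium with insulin-free CMRL or RPMI with 5.5 mM glucose for 24 to 48 hours. Wash well, rest for 2 hours in Krebs buffer with 2.8 mM glucose and 0.1% BSA, and give 100 ng/mL IGF-1 for 10 to 15 minutes. Giving rat islets three days in the human medium tests the same idea without using donor tissue.

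The next possibility is the islets' own insulin, which accumulates in crowded dishes and can raise baseline phospho-Akt enough to hide a response. Your existing unstimulated lanes will show whether it is high. If so, use fewer islets per volume and change the buffer just before stimulation.

Also consider outright damage, particularly if large islets have dark centers. Pick small, healthy islets, check glucose-stimulated secretion, and compare overnight recovery with three days of culture. If the response stays flat, blot for phosphorylated and total IGF-1 receptor and IRS-2 to locate the block, with pervanadate as a positive control for Akt.

Until the controls respond, these data can't tell you whether diabetes affects IGF-1 signaling, so I'd save further diabetic donors until the protocol works. Keep arms without sensitizer in that comparison, since it could mask a real difference.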